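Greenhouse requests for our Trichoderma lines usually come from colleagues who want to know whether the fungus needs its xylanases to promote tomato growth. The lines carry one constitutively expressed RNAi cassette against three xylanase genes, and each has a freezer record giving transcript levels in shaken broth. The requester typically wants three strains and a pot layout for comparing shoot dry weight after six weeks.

Confirm silencing on tomato roots before allocating pots. Genes suppressed in broth may rebound above wild type in a host, so unchanged shoot weight could simply mean that the xylanases were still being made. This behavior is known from only a few pathogens, so check it directly.

1. Follow wild type on roots and choose early and established harvests, because some targets may switch on late.
2. Inoculate at least three replicate plants per harvest with each candidate, wild type and empty vector. Use the greenhouse conditions, since knockdown must hold there.
3. Quantify all three targets and their untargeted paralogs. Place primers outside the cassette fragments to avoid counting its transcript.
4. Subtract the mean Cq of stable fungal references from each target Cq to correct for fungal biomass. Subtract the matching wild-type root value to get ΔΔCq. With near-perfect efficiency, expression is 2^(−ΔΔCq).
5. Choose strains on individual genes, since an average conceals overexpression. If none silences all three, rebuild the cassette or narrow the question.
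6. Include several independent lines and spare pots for RNA in the layout, so that growth can be tied to verified knockdown.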